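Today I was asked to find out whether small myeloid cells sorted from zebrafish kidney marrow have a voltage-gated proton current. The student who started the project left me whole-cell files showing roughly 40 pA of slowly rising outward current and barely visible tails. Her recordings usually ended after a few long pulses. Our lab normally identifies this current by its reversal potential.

With tails this faint, leak will bias reversal toward zero, and I could dismiss a real current. I'll try two-second ramps from −60 to +150 mV, subtract each sweep's own line fitted over −60 to −30 mV, and read near +145 mV. For identity, I'll look for a reversible threshold increase of around 40 mV per unit of bath acidification, then inhibition by 200 µM ClGBI. These settings come from mouse cells, so I must verify that the fitting window is linear and subthreshold, and check blocker sensitivity on the expressed fish channel.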